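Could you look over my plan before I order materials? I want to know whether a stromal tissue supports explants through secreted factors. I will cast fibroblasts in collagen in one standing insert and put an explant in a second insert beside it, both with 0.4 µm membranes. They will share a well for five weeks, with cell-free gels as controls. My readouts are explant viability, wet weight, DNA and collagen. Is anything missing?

You need evidence that the fibroblasts stay where you put them. Despite the fine membranes, they may reach a neighboring insert in about three weeks and cover its contents with cells and matrix. That would raise weight, DNA and collagen in an explant that still looks healthy.

1. Make the fibroblasts identifiable before casting the gels. This matters most. Use a stable fluorescent label, or a species, sex or genotype different from the explant's. Dyes dilute over weeks, and neither spindle shape nor collagen I separates newcomers from native outgrowth.

2. Keep your cell-free gels, and add wells pairing the stromal tissue with an empty insert. Cells appearing there demonstrate crossover. A clean blank cannot clear the other wells, since explants might attract cells.

3. Inspect floors, insert walls and explants at least weekly, noting whether any benefit precedes cell arrival. If imaging is poor, fix spare wells around weeks two and three.

4. At harvest, image each explant before lifting or rinsing it. Stain both membrane faces and the floor for nuclei. Before interpreting bulk assays, test the explant, surface layer included, for your marker. Use stromal tissue as the positive control and unexposed explants as the negative.

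5. Report the fraction of wells with crossover, and analyze with and without them. If it occurs, try hanging inserts or fresh plates at each medium change, then recheck.

6. Give separate explants filtered conditioned medium. A reproduced benefit supports contact independence, while failure could reflect unstable factors or a need for two-way signaling.

The evidence for crossover is qualitative microscopy from one system, other labs' results are mixed, and these safeguards are unvalidated. Let the marker tell you whether it happens in your wells. Without verification, report any benefit as an effect of co-culture with contact not excluded.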